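For several minutes after peroxidase and peroxide are added, a solution of tissue matrix can grow dimmer, although the crosslinks being sought are fluorescent. The matrix has a glow of its own that fades, possibly through oxidation, and so crosslinking reads low or even negative.

Bacterial spores can mislead in the opposite direction. Their dipicolinic acid is estimated from the ultraviolet absorbance of a boiled extract, but other material absorbs at that wavelength, so a nearly empty mutant can seem normal. Both assays mistake an optical property of the sample for the quantity sought.

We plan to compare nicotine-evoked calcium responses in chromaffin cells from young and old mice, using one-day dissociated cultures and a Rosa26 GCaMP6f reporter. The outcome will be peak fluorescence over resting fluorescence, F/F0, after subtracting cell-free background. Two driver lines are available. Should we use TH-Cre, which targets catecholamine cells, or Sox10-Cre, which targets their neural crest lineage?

This baseline also has two contributors, and the unwanted one matters most where the wanted one is faint. Cellular autofluorescence takes the place of the matrix's glow. It need not fade to mislead, however, since merely enlarging the denominator compresses the ratio. A culture with more poorly labeled cells could therefore suggest an age-related loss of calcium entry.

Choose Sox10-Cre, which labels chromaffin cells more uniformly. TH-Cre gives patchy expression even with Rosa26, and its dimmest cells can show sevenfold smaller ratios with normal kinetics, probably through this compression. The evidence is limited, so check labeling in several animals of each age. Plot F/F0 against resting brightness, and suspect weak expression before altered physiology in dim, small responders.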